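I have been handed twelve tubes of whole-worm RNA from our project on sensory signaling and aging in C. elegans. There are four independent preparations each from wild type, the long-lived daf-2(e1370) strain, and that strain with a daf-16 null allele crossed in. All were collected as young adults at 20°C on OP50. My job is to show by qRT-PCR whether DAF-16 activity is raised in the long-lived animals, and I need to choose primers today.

Most people would reach for sod-3 and mtl-1 and look for induction. Is there any reason I shouldn't? That choice can mislead in sensory cilia mutants. Young adult daf-10 worms largely need daf-16 for their longevity, yet leave both reporters flat, and their DAF-16-like signature consists mainly of lowered repressed targets. For such a strain I would build the panel around genes like dod-24.

But although the project concerns sensory signaling, my strain's mutation is in daf-2, the insulin/IGF-1 receptor. Induction of sod-3 and mtl-1 is well established in that background, so the usual primers are the right ones.

I will run both genes with three stable reference genes. For each preparation, ΔCt is the target Ct minus the mean reference Ct. Subtracting the mean wild-type ΔCt gives ΔΔCt, and the log2 fold change is −ΔΔCt. If both reporters rise in daf-2 and the rise is lost in the double mutant, I will report increased DAF-16 activity. I can order the primers now.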